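A fish retina labeled for visual pigment RNA can show crisp cones and still give too low a count. The harsh labeling procedure probably tears away patches of cells, leaving the survivors looking perfect.

Likewise, harvesting cells from cultured heart tissue with a protease can depress later yields in serum-free medium, probably by removing the dish's adhesive coating. In both cases, a processing loss passes for biology.

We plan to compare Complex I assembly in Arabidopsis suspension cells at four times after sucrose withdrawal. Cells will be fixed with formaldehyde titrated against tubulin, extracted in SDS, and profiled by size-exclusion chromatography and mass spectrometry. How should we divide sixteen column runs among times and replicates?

Every replicate undergoes the same harsh step, so anything weakly held may be lost every time.

- SDS corresponds to the labeling procedure and the protease.
- Unlinked contacts correspond to the lost cones and coating.
- "Little assembly" corresponds to "few cones" and "exhausted tissue."

Fixation adequate for the cytosol can fail for complexes facing the mitochondrial matrix. Human Complex I is largely monomeric in SDS even after 30 minutes in 6% formaldehyde, probably through insufficient crosslinking. Plants may behave similarly.

Spend two runs first on one fed culture, half extracted natively and half as planned. If Complex I is assembled only natively, run the series natively. Then allot twelve runs to triplicates, keeping two spare.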